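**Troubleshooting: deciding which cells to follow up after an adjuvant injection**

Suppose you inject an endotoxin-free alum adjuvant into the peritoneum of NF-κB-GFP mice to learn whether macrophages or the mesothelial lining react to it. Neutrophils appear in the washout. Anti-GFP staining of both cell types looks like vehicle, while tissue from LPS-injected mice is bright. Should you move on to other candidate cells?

The usual move is to trust the LPS control and discard both candidates, but that control only shows that the stain detects a response to LPS. In lung, sterile particles can leave reporter staining blank at doses that induce chemokines, which is reason to test your cells directly.

Purify each population from alum, vehicle and LPS mice, at a harvest chosen from a time course. Run qPCR for Cxcl1, Cxcl5, Tnf and Il1b, normalised to reference genes. Follow up whichever population rises above its own vehicle level, whether or not it stained.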